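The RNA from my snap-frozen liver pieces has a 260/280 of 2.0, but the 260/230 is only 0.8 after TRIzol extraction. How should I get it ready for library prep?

Clean it up once and it should be fine. A 260/230 of 0.8 with a good 260/280 usually means guanidine salt carried over from TRIzol, sometimes with traces of phenol or liver glycogen.

I would use a silica column, such as Zymo RNA Clean & Concentrator or Qiagen RNeasy, and include DNase treatment, which you want before sequencing anyway.

- Load about 5 to 10 µg, within the column's capacity, and keep the rest as a backup.
- Treat with DNase I on the column for 15 minutes at room temperature.
- Add one extra wash with the final ethanol-based buffer, then spin dry for two minutes in a fresh tube.
- Elute in 20 to 50 µL of nuclease-free water. If you need small RNAs, use the protocol version that retains them.

Without columns, add 0.1 volume of 3 M sodium acetate at pH 5.2 and 2.5 to 3 volumes of ethanol, and leave it at -20°C for an hour. Spin at 12,000 g or more for 20 minutes at 4°C, wash twice with 75% ethanol and air-dry briefly. For many samples, RNAClean XP beads at 1.8 volumes are more convenient. Whichever you choose, treat all samples alike.

Afterward, aim for a 260/230 of about 1.8 or above, quantify by Qubit and check integrity on a Bioanalyzer or TapeStation. A RIN of at least 7 suits poly(A) selection, while ribosomal depletion is better below that. The ratio is unreliable under roughly 20 ng/µL, and intact RNA with a somewhat low ratio after cleanup usually makes good libraries, so don't keep repurifying it.

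For future extractions, use no more than about 30 to 50 mg of liver per mL of TRIzol, stay well clear of the interphase and wash the pellet twice.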